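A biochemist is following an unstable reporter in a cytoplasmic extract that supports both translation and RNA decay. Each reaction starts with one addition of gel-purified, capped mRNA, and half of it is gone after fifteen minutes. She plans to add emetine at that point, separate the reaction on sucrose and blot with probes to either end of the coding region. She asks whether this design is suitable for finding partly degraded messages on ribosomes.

Start with what sets the full-length signal, F. If RNA is supplied at rate s and enters decay with rate constant k, then dF/dt = s − kF. Fragments, D, cleared with rate constant c, follow dD/dt = kF − cD.

In transcribing cells at steady state, these equations give D/F = k/c, which is small when fragments are cleared quickly. Blocking transcription for about a half-life before adding emetine helps there, because F falls and D lags behind it.

Here the message is added once to a cytoplasmic extract, with no DNA template, so s is already zero. Hence F/F₀ = 2^(−t/15), with t in minutes. At her chosen time, half remains and nothing has been replaced. A transcription inhibitor would alter no term in either equation.

She should proceed as planned, adding emetine at fifteen minutes, fractionating and probing both ends. Shortened RNA in polysome fractions that carries only the 3′ region would support 5′ to 3′ decay on ribosomes, provided a runoff control moves it to lighter fractions.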